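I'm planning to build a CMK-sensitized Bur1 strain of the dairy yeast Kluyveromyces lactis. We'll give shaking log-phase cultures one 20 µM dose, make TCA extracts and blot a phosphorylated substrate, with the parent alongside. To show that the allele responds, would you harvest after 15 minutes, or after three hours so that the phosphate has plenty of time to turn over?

Waiting assumes that a triggered change only builds. Where cells keep renewing themselves, it can crest and pass, leaving a late sample with little to show. Dog stem cell cultures yield blood progenitors around day seven, yet those cells can be gone by day nine. Why they come so early is unknown.

Your short-lived state could be the loss of phosphorylation. In budding yeast the signal can partly return by 60–90 minutes, probably through new kinase synthesis as free CMK declines. A three-hour band might therefore make a responsive allele look useless. Not every lab sees this, and I can only suspect it in your species.

Take the 15-minute harvest, with an untreated sample, and check for recovery at 30, 60 and 90 minutes. If you need longer inhibition, try fresh CMK every 20–30 minutes, confirmed by blot. For a growth test, spot dilute cells beside the parent on 10 µM CMK agar and a DMSO control, since plates can hold budding yeast back for days even when liquid fails.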